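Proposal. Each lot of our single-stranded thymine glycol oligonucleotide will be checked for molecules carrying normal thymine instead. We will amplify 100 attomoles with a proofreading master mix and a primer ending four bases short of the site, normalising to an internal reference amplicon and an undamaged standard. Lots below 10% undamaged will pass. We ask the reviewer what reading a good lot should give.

Review. This test counts everything that gets copied as undamaged. When a barrier to copying is incomplete, its leakage is reported as contamination, because each copy made across it amplifies normally. Even with Taq, a primer set back from thymine glycol makes pure material look about 6% undamaged. Your enzyme could give a much higher figure, so you risk rejecting good lots.

Please change both primer and enzyme. Extend the primer one nucleotide past the lesion, with its penultimate A facing the glycol, and use non-proofreading Taq. That combination separates the templates by five to six cycles, perhaps by distorting the terminal pair. Proofreading shrinks the gap to about one cycle, or an apparent 50% contamination, possibly through primer trimming.

The best ending may depend on sequence. Compare −1 through +2 on independently verified pure standards, and set the pass mark after measuring that background, which should be near 2–3%.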